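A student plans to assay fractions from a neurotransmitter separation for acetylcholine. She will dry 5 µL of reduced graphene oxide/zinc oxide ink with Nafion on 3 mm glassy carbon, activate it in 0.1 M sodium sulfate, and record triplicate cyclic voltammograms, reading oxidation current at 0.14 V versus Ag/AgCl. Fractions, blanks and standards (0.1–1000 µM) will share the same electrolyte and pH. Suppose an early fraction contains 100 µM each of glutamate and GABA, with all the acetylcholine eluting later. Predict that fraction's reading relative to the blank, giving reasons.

The reading is taken at only 0.14 V versus Ag/AgCl, a very mild oxidising potential. To be mistaken for acetylcholine, glutamate or GABA would have to give up electrons there, but both are saturated amino acids with no easily oxidised group such as a catechol or thiol. Their amine and carboxylate groups need far higher potentials, and the electrode carries no enzyme to convert them into something electroactive. At 100 µM each, they also barely alter a 0.1 M electrolyte, and matching the pH keeps the background current comparable. The early fraction should therefore read the same as the blank, within the scatter of the triplicates.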